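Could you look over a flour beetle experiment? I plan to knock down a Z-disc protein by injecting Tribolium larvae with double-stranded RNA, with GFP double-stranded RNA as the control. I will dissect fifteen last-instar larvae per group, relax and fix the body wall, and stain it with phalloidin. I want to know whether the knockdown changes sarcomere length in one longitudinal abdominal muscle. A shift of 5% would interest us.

First find out how much of that 5% could come from body size. In Drosophila, bigger larvae have longer relaxed sarcomeres in their ventral-longitudinal muscles, very likely even within the last instar, so sharing a stage may not make two groups comparable. Labs differ in what they find in flies, and the relationship isn't established for beetles, so you need your own calibration.

1. Rear both groups alike and dissect them at the same age, since age could be what lies behind the size correlation.
2. Choose about 20 control-injected last instars, from small to large. Relax, pin and fix them identically, because stretching lengthens fibres and sarcomeres together.
3. Measure the end-to-end length and mean sarcomere length of your chosen muscle in each. Plot sarcomere length against fibre length and fit a slope.
4. Measure fibre length in both experimental groups. Multiply the difference between their means by the slope. This estimates the shift that size alone could give.
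5. If that shift is appreciable beside 5%, compare fibres within a length range that both groups share. This is workable, though not proven better than other corrections. Confirm that the selected fibres have similar mean lengths and that the leftover gap, times the slope, is small beside your effect.
6. If size matters and the knockdown itself changes fibre length, first try a regression of sarcomere length on treatment and fibre length. Its reliability here is unknown, and it can conceal a true effect if altered sarcomeres are what changed the fibres. Show the treatment effect with and without adjustment.

Watch the larvae move before dissection, too. Treatments that reduce contraction lengthen sarcomeres in fly larvae, so sluggishness would be worth noting.

If step 4 gives a clearly negligible shift, even allowing for uncertainty in the slope, run the comparison you planned. Otherwise, match or adjust before crediting the knockdown.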